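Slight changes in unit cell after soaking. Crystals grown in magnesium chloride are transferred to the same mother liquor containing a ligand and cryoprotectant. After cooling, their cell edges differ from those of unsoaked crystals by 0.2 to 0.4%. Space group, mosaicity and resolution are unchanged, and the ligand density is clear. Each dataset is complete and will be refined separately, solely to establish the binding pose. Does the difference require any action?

No action is needed. Cell edge differences of 0.2 to 0.4% are within the normal variation between cryocooled crystals, and either soaking or cryoprotection can produce them. With unchanged space group, mosaicity and resolution, and clear ligand density, the soak has worked. Small departures from isomorphism matter mainly when merging crystals or subtracting one dataset from another, and separate refinement involves neither.

You can go straight on to establishing the pose.

- Use each dataset's own cell. Start from the unsoaked model with the binding site waters removed, and run rigid body refinement before the usual restrained refinement.
- Carry over the free R flags from the starting model's dataset, extending them if necessary, to keep R-free unbiased.
- Save the difference map calculated before adding the ligand. Contoured at about 3 sigma, it is your most convincing evidence for the pose.
- Fit the ligand with good restraints, for example from AceDRG, eLBOW or Grade, then check its geometry, contacts and fit to the density.

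Report each cell in the data collection statistics as usual.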